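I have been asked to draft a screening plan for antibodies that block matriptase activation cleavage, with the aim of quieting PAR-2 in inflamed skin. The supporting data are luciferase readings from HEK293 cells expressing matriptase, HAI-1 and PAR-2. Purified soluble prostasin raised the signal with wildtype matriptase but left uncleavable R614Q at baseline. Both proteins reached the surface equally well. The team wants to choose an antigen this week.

The whole campaign assumes that uncleaved matriptase cannot signal, and these plates cannot establish that. Soluble prostasin gives a false negative with R614Q. When the cells make their own active, membrane-anchored prostasin, this mutant signals about as well as wildtype. An antibody could therefore block cleavage perfectly and leave the pathway running. Neither the responding wildtype nor the equal surface levels show that the stimulus suits the mutant.

Before choosing an antigen, I will cotransfect 100 ng each of full-length prostasin, matriptase, HAI-1 and PAR-2 plasmids per well of a 24-well plate, with 50 ng of serum response element firefly reporter and 20 ng of Renilla. I will add no prostasin protein. Wildtype, R614Q, catalytically dead S805A and no matriptase will each be paired with active prostasin, inactive S238A prostasin and empty vector. Each firefly/Renilla ratio gets divided by the no-matriptase ratio for that prostasin condition.

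If R614Q signals with active prostasin while the inactive controls stay low, I will advise against relying on cleavage blockade, noting that overexpressing cells only approximate skin.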